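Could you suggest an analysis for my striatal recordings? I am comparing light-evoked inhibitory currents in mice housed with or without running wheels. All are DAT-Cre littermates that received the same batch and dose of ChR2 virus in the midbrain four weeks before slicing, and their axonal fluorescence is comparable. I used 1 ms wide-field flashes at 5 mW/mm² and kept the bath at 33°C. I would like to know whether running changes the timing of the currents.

You can compare the two groups directly. Timing needs special handling when ChR2 reaches the groups by different routes, because a reporter allele such as Ai32 can delay currents relative to a virus while leaving jitter similarly low. Your animals all received the same virus on the same schedule, so there is no route offset to predict or allow for.

1. Working blind to housing, measure the interval from flash onset to current onset in each sweep.
2. Plot those intervals in recording order to make sure they are stable.
3. Calculate each cell's mean for latency and its standard deviation for jitter.
4. Compare runners with controls on both measures, giving confidence intervals. If each mouse supplied several cells, use mouse averages or a mixed model.

Plot both groups on common axes and use the same onset criteria throughout. If latency differs, report it as an effect of housing on the light-evoked response. If neither measure differs, use the intervals to say how large a change you can exclude.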